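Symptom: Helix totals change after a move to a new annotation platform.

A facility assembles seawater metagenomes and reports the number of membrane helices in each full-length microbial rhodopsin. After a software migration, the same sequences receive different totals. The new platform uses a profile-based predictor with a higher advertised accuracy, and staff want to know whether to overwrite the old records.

These totals are inferred from sequence by a model, and a rhodopsin collection presents that model with many near copies. One quirk can therefore alter hundreds of records. Advertised accuracy is measured with redundancy removed, so it cannot tell you which platform is right. Neither can the use of profiles or the fame of the fold.

Before overwriting, put experimentally characterized rhodopsins from every major subfamily through both platforms and a few other algorithms, with signal peptides removed and the resulting N-termini held non-cytosolic. Record each tool's fraction of correct proteins.

Report curated counts where they exist. Elsewhere, use those fractions as voting weights, add experimental topology from close, fully aligned homologs at a weight near 20, and constrain a topology hidden Markov model with each label's share of the weight per residue. Examine contested calls and departures from the subfamily's expected count.

This guidance derives from G protein-coupled receptors, where labs disagree about tool performance. Check it against your rhodopsin controls after every migration.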